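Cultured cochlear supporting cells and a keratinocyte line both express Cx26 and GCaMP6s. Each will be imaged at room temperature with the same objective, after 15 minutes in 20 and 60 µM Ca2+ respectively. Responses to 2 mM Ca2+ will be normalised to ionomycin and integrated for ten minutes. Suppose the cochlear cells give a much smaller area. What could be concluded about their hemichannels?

The groups receive different pretreatments, and the measurement combines entry with the cell's subsequent response. A pretreatment can favour the first while suppressing the second, so a smaller total need not mean less entry.

In keratinocytes, most of the area lies in a delayed wave, possibly intracellular amplification, which a 20 µM start can abolish. Cochlear cells might suffer the same loss, or never produce a wave. Their channels could therefore be wrongly judged less active, and no ranking is justified.

Starting Ca2+ should be chosen to preserve any wave, rather than for maximal opening. Test the cochlear cells at 20, 60 and 100 µM, with and without a blocker, looking for a broad peak after the spike. Adopt the concentration that best separates blocked from unblocked responses, and cross-check differences between cell types by dye uptake.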